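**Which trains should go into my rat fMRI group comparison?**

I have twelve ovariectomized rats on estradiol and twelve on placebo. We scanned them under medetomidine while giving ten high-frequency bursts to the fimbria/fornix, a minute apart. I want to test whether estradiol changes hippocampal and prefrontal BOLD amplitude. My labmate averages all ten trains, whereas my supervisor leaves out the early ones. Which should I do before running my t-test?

**Accepted answer**

Use trains five to ten, but first use train one to sort your sessions. Expect its hippocampal response to remain elevated in about half your rats, a likely sign of afterdischarges. Those animals also have bigger late hippocampal responses and can have weaker prefrontal ones. Both your colleagues' approaches mix the states, which adds variance and can create or hide a hormone effect.

Scale each hippocampal trace to its starting baseline, with no filter that would flatten a sustained rise. While blinded, look for two clusters in first-response recovery time and label sessions brief or prolonged. Carry the same label over to prefrontal cortex. If there is just one pattern, leave them together.

Compute 100 × (signal / baseline − 1) from each train's preceding 12 seconds, average the late trains per rat, and fit `amplitude ~ treatment * state`. If only one class has enough rats, test and conclude within it.

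Show counts per class and the all-rat comparison too, because estradiol could alter afterdischarge probability and bias the split analysis. BOLD is indirect evidence of afterdischarges, so record electrically if you can.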